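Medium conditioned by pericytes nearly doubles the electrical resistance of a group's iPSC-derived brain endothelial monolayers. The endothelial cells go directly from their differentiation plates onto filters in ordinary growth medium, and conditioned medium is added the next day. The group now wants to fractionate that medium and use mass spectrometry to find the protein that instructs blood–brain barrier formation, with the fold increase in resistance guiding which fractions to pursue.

Each reading combines attainable tightness T, the fraction f retained after replating, and any true induction I. Controls read fT. If conditioned medium repairs plating stress, treated filters read IT, so the fold increase is I/f.

Without ROCK inhibitor, f can be about one half, giving a doubling with no induction. Fractionation would then chase a repair factor.

Therefore bring f toward one: seed even fresh cells with 10 µM Y-27632, remove it at 24 hours, then add conditioned medium. Evidence across lines is thin, so test both seeding conditions, and pursue induction only if the gain survives.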